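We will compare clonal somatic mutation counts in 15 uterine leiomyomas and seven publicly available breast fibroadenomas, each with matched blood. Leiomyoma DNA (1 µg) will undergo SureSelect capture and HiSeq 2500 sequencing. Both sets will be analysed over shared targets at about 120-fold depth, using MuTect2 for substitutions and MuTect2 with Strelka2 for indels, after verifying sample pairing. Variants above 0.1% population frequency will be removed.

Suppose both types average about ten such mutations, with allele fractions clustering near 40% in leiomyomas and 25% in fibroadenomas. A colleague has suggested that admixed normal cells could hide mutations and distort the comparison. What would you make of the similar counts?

Let's turn the allele fractions into reads. For heterozygous mutations in diploid regions, 40% and 25% imply roughly 80% and 50% neoplastic cells, so purity does differ. At 120-fold depth, though, we expect about 48 and 30 mutant reads. Both are far above the handful needed for a call. We would start losing many mutations at fractions around 5%, and even a 40-fold target gives us about ten mutant reads in a fibroadenoma. Nor are we likely seeing just the top of a hidden distribution, since a cluster at 25% sits well clear of the detection limit.

What else might fail to cancel? The public samples may differ in capture and preservation, but shared targets, similar depth, matched blood and common callers remove most of that concern for clonal variants. Damage artefacts mostly sit at much lower fractions. We should simply judge clonality relative to each tumour's own peak, since a fixed cutoff near 25% would discard real fibroadenoma mutations.

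We can take the counts at face value: both types carry a similarly low clonal burden, about ten mutations across the shared targets. Admixture plausibly explains the different allele fractions but should hide very few clonal mutations, although subclonal counts would be less comparable.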